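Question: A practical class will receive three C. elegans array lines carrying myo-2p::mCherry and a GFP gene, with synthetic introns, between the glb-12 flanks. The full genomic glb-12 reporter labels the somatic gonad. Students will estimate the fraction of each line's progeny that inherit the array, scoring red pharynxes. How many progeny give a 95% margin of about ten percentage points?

Model answer: The GFP construct keeps a gene's surroundings but discards its interior, where tissue-specific signals can reside. For glb-12, somatic gonad expression needs the native introns, probably as a source of enhancers, so these gonads should be dark despite the synthetic introns.

However, inheritance is scored in the pharynx, using a marker with its own promoter. An animal counts identically whether its gonad glows or not, so there is no reason to add intron fragments.

Ordinary binomial sampling applies. At the least favourable proportion, one half, n = 1.96² × 0.25 / 0.1², or about 96. Score roughly 100 unselected progeny of marker-positive mothers per line.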